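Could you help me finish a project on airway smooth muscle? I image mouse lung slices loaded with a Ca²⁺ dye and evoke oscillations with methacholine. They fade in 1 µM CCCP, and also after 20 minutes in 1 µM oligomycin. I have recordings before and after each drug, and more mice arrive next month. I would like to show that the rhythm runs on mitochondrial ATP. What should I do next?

First, repeat each drug and vehicle with and without 10 µM MitoTEMPO, a mitochondrial antioxidant. Oligomycin can raise reactive oxygen species (ROS), which can suppress oscillations themselves, so your two drugs may agree for different reasons.

Divide each F/F₀ trace by its asymmetric least squares baseline, then calculate inhibition of spike amplitude and frequency as 1 − after/before. Compare inhibition with and without antioxidant, treating mice as replicates and using Welch's test for unpaired groups.

Measure total ROS alongside superoxide, since a superoxide probe can miss the rise. Pyocyanin and N-acetylcysteine are your positive and negative controls. Confirm with TMRE that only CCCP depolarizes mitochondria.

Rescue of oligomycin alone implicates ROS in its effect, with CCCP probably acting through depolarization. Rescue of both suggests ROS may be the shared cause. If inhibition persists, verify that MitoTEMPO prevented the ROS rise, then measure ATP before blaming it.

The evidence comes from arteries, and laboratories disagree, so let your own slices show whether this applies to airways.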